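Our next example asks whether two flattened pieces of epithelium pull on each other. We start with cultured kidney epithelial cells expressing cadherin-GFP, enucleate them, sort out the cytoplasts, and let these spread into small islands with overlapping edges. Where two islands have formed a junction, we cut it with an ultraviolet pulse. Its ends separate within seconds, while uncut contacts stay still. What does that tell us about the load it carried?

It tells us that the junction was under tension. Before the pulse, the forces at each end balanced. We removed the connection, and the remaining pull drew the ends apart.

Now, thin cells, overlapping edges and a lone cadherin label may make some of you uneasy. In the fly amnioserosa, nuclei extend beneath junctions, and a shot that catches one is associated with outward movement that can pass for tension. In that tissue you would image the nuclei and steer around them. But remember how we made this preparation. These are cytoplasts, so there is no nucleus for the beam to catch, and a histone channel would add nothing to our aim.

We therefore measure in the ordinary way. Mark both ends in every frame, plot their separation against time, and take the initial slope as the recoil speed. Do the same for uncut contacts to establish background motion, and repeat across independent preparations. Provided that friction is comparable between contacts, a faster recoil indicates a greater tension.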